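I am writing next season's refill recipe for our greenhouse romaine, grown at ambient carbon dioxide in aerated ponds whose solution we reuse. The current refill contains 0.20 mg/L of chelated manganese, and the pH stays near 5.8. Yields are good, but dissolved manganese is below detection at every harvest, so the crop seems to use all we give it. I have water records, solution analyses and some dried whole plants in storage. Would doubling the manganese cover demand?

Keep the present dose until those stored plants have been analyzed. Lettuce can have enough manganese even when none is detectable in the pond. The crop may contain all that disappeared or less than half of it, despite chelation and steady pH. Your solution records therefore set only a ceiling on uptake, and no standard percentage will convert that into demand.

Weigh and analyze young leaves, mature leaves, cores and roots separately, without presuming that the roots hold any shortfall. Add up dry mass × concentration to get uptake, then divide by total dry mass for the whole-plant concentration.

Next, choose a tissue target and calculate refill concentration (mg/L) = target whole-plant concentration (mg/g) × dry mass produced per liter transpired (g/L). The last term is about 3 g/L under your conditions. For illustration, a target of 0.05 mg/g calls for 0.15 mg/L.

That formula covers what enters the plants, so check tissue again after the next crop. Increase manganese only if the tissue shows a need.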